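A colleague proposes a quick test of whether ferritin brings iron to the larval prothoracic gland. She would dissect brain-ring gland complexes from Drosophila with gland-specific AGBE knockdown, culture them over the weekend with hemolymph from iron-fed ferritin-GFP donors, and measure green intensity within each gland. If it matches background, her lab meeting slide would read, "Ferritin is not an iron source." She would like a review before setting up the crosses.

That slide would dismiss ferritin using glands that the hemolymph had actually helped. AGBE-knockdown glands are functionally iron-starved and fill with red-fluorescent heme precursors. In culture, hemolymph from iron-fed ferritin-GFP larvae substantially reduces the red while leaving no detectable green. The essential change is to record both colors.

1. Raise Fer1HCH-G188/+ donors on either 1 mM ferric ammonium citrate or 120 µM of the iron chelator BPS.
2. Add 100 µl hemolymph per 1 ml Schneider's medium with 10% fetal bovine serum, and culture the complexes at 25 °C for 24–48 hours.
3. Run medium alone as the baseline, and fat bodies secreting GFP-tagged transferrin-1, an iron carrier, as the positive control.
4. Image red and green with fixed settings. Iron-fed donors' hemolymph lowers red, whereas iron-depleted donors' hemolymph does not.

If neither color changes but the fat bodies rescue, she should check hemolymph dose and iron loading. If the fat bodies also fail, the assay needs repair. Any green inside cells can be scored as uptake, with iron measured separately.

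If red fades without green, she should ask what is responsible. She should include 1 mM ferric ammonium citrate alone, which does not rescue these cultures. She should also use hemolymph from iron-fed transferrin-1 knockdown donors, confirming that their fat bodies no longer rescue. That hemolymph works nearly as well as normal. This leaves ferritin the leading candidate, although its entry is inferred rather than seen.

Next she should remove ferritin from that hemolymph to see whether rescue stops, and compare purified iron-loaded and iron-free ferritin to see whether it suffices. She also needs gland iron measurements or a hormone control, because feeding iron-free 20-hydroxyecdysone reduces red in glands lacking the trafficking protein Evi5.

She should set up the crosses with these additions and let the removal experiment decide the slide's title.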